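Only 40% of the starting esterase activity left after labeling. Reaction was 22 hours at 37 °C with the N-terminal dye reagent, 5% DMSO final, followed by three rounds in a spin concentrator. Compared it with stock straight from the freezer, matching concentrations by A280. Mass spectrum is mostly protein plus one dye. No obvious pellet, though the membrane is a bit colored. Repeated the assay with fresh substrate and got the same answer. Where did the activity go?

My best bet is that 22 hours at 37 °C inactivated much of the enzyme, with dye absorbance exaggerating the loss. The freezer stock can't separate these effects from labeling itself.

1. The incubation may have damaged it, which needn't produce a pellet or mass change. Try room temperature, or 4 to 6 hours with more reagent at the same DMSO percentage.

2. You may be assaying less enzyme than you think, because bound and free dye inflate A280. Desalt, subtract the dye's peak absorbance times its correction factor, and confirm on a Coomassie gel.

3. The concentrator may have caused aggregation, so use a desalting column instead. The membrane color could just be free dye, and protein lost there wouldn't lower specific activity.

4. The dye may obstruct the active site or disturb folding. Try a smaller, sulfonated dye or a longer linker.

Correct the concentration today. Then run a labeling reaction beside a dye-free mock with 5% DMSO, keeping a third aliquot on ice. Assay equal volumes at 0, 4 and 22 hours, and check specific activity after cleanup. A declining mock implicates the incubation conditions, a drop after spinning implicates the concentrator, and loss only with dye implicates the reagent or label.

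If the label is responsible, locate it by digestion and LC-MS/MS, since a single dye could be on a side chain, and try other N-terminal reagents if it is. If the N-terminus won't tolerate modification, use a maleimide on an engineered surface cysteine far from the active site.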